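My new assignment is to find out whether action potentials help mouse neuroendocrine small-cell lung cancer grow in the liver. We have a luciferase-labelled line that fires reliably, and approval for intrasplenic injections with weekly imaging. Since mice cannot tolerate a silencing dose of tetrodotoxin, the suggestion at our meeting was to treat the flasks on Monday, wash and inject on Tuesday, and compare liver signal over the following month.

I should replace the Monday treatment with inhibition that continues inside the mouse. A day of silence followed by washing can stimulate these cells and increase liver burden, which would tempt us to say that firing holds tumours back. The likely reason is that they compensate during block and become hyperactive afterwards. Injecting quickly would probably just move that rebound into the animal, and its unknown duration means I cannot trust a rest period either.

I will start in culture with vehicle, continuous 1 µM tetrodotoxin, and 24 hours of toxin followed by washout. I expect fewer colonies under continuous block and more after release, even if short-term viability stays flat. Non-excitable cells treated alongside should show neither change. I will also sample phospho-CREB at baseline, under block and repeatedly after washing. Rebound firing is still an inference from signalling and growth, so I want patch recordings too.

For the mice, I will add the ligand-gated chloride channel PSAM4-GlyR to our labelled line. Its effect depends on the chloride gradient, so I must see its ligand, uPSEM817, suppress firing before I inject anything. I need four groups, with channel-bearing and channel-free cells each receiving ligand or vehicle, to separate silencing from effects of the construct or compound.

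Dosing will be 0.3 mg/kg intraperitoneally, five days a week. Those two days off concern me, so I will test ligand withdrawal in culture and shorten the gaps if activity overshoots. Our question is about outgrowth, which means starting on day three. A seeding question would need inhibition from injection onward. The animal evidence for this approach is thin, so a pilot will supply the effect size for planning group numbers.

I will conclude that firing promotes liver growth if verified, sustained inhibition reduces it while the specificity controls are unaffected. Extra growth after washout would fit that conclusion.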